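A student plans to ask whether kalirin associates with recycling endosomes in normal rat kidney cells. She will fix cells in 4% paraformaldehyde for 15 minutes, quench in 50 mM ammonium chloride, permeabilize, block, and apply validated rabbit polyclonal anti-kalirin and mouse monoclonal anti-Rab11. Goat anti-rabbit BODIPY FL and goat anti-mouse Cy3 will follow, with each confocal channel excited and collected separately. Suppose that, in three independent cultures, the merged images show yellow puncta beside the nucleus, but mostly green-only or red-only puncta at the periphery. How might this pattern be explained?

The signal begins with kalirin and Rab11, each divided between membranes and cytosol. Paraformaldehyde crosslinks both pools, ammonium chloride quenches residual aldehyde, and permeabilization removes lipid and some poorly fixed protein. Could selective loss leave peripheral puncta with only one colour? Small tubules can be damaged, but extraction would have to strip kalirin from some vesicles and Rab11 from others while sparing both near the nucleus. That is unlikely after ordinary fixation and mild detergent treatment, although weakly bound kalirin could be underrepresented.

The retained proteins are next converted into fluorescence. Primaries from different species and two goat secondaries give little opportunity for cross-labelling, and separate excitation and collection largely prevent BODIPY FL from appearing in the Cy3 channel. Substantial crossover would also give bright puncta the second colour wherever they lay, so the single-colour peripheral puncta argue against it.

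Finally, fluorescence becomes pixels, each gathering light from roughly 250 nm laterally and 700 nm axially. Recycling endosomes, Golgi membranes and other vesicles crowd together beside the nucleus, where the cell is also thickest. Separate structures could therefore merge into yellow. This is the most substantial concern, particularly for a broad yellow patch, though it is less persuasive for discrete puncta whose shapes and centres match in both channels through successive optical sections.

The likeliest explanation is that a pool of kalirin associates with, or lies very close to, the Rab11-positive perinuclear recycling compartment. Peripheral red puncta are Rab11 carriers with little detectable kalirin, while green puncta represent kalirin on other structures. This is partial, regional colocalization and does not establish direct binding. Comparing perinuclear overlap with that in locally shifted images, and checking whether it persists when nocodazole disperses the compartment, would help separate shared membranes from crowding.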